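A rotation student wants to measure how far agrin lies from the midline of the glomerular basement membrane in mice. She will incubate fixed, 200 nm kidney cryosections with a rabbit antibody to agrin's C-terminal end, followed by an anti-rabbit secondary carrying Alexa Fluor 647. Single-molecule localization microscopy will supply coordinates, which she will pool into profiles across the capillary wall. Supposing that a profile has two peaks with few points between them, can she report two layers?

**1. How does a point get into her profile?**

The primary binds agrin, and a dye-bearing secondary binds the primary. The microscope locates individual dyes as they blink. Each point therefore depends on both the protein's presence and successful detection by the secondary.

**2. When does a shortage of points misrepresent agrin in this tissue?**

It does so in electron microscopy when this rabbit antibody is followed directly by a 12 nm gold secondary. That combination marks the glomerular basement membrane of mouse cryosections only very sparsely, although agrin is there. Such work calls for an intervening, unconjugated goat anti-rabbit antibody and then anti-goat gold, which together show the two layers.

**3. Should she add that intervening antibody?**

No. Her secondary carries a dye, so no gold conjugate is involved, and ordinary fluorescent staining detects agrin readily in this very matrix. Another antibody would only put more distance between protein and signal. She should stain as planned, measure each peak's distance from the midline, and report two resolved peaks as two layers.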